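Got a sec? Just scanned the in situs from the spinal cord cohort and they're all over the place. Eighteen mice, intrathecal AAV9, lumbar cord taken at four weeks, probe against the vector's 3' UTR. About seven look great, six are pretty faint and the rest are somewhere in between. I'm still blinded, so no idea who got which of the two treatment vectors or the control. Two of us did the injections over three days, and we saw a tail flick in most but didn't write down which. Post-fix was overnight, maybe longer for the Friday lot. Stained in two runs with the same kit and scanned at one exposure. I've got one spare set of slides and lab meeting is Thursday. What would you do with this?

My bet is variable intrathecal delivery, since partial misses are common. Stay blinded and save the spares until you've plotted signal against staining run, fixation batch, injector and injection day.

Then stain spares from a few bright and faint animals together, including Friday's, with the vector probe and a housekeeping probe such as Ppib. Good Ppib with faint vector signal suggests delivery or construct differences. Weak Ppib suggests overfixation or RNA loss, so try longer retrieval or protease. If the faint ones recover, it was the staining run.

For Thursday, show those plots and propose exclusion criteria based on anatomical spread. Before dropping animals, have a colleague check whether faintness tracks vector, since constructs can yield different RNA levels. If the control encodes no protein, it may look faint and punctate despite good delivery, probably because its RNA stays nuclear or decays faster. Vector DNA qPCR on leftover cord would settle whether delivery differed. Next time, log each tail flick.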